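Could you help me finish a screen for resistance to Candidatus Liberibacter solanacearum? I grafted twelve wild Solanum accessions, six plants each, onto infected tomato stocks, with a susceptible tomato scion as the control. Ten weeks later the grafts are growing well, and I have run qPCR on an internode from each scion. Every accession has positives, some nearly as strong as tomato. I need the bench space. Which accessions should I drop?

Drop none yet. The infected stocks may be feeding bacteria into the scion phloem, and qPCR counts them dead or alive. Citrus scions on Liberibacter-infected stocks can have positive stems right to the tip, occasionally at control levels, while their leaves stay negative and their budwood transmits nothing. Sampling higher or demanding a stronger signal may therefore fail you too. I am extrapolating from limited citrus evidence, so check it this way, taking your tomato controls through every step.

1. Confirm that each stock is infected.
2. Test midribs and young leaves repeatedly, separately from stems.
3. Graft scion tips onto healthy tomato and follow the recipients' leaves. Failed grafts are missing data.
4. Finally, cut each scion back, leaving a bud above the union, and test the new leaves. Regrowth should draw bacteria upward, and it takes no extra bench space.

Let the controls set your waiting times. Drop accessions with reproducible leaf infection or transmission comparable to tomato. Keep those whose leaves, regrowth and recipients stay negative while controls turn positive, noting the stem DNA and continuing to monitor them.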